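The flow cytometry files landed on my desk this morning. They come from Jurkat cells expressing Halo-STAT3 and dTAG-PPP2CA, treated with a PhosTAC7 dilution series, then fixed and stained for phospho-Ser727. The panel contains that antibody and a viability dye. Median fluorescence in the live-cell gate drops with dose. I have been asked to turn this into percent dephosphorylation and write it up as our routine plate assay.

I can't calculate that percentage yet, because a cell with less STAT3 also looks dimmer. Chloroalkane bridges like this one can deplete a Halo fusion without detectable dephosphorylation. On a gel, TFEB-Halo gives this away by fading without moving, but my cytometer offers no such clue. I don't know whether STAT3 is affected.

I'll add an antibody against total STAT3, subtract backgrounds, and plot total signal and phospho/total separately. A blot with a lambda phosphatase lane will let me check the fusion apart from native STAT3.

I'll run the dilutions in cells with active PPP2CA, inactive H118Q and bare dTAG at matched levels. The ratio must fall only when compound and active enzyme are both present. Loss of total signal across all three means depletion.

If that's all I find, the tags go first. The same phosphatase works rapidly on TFEB through bromoTAG, dTAG and non-covalent BDPIC, so I'll try that pairing at 100 nM for two hours. It must pass these controls, co-immunoprecipitation and ligand competition before becoming routine.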